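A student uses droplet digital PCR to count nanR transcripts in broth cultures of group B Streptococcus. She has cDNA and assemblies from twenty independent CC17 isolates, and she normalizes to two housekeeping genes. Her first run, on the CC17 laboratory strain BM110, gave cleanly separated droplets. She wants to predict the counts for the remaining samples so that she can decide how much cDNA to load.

**1. Should the isolates match BM110?**

Most should be higher. About 90% of CC17 isolates carry SagCOH1II, a restriction-modification system whose methylation upstream of nanR raises transcription. BM110 lacks it and expresses nanR like a deletion mutant. The expected number of carriers is n × p, or 20 × 0.9 = 18.

**2. Why don't clonality and absolute counting protect her prediction?**

Clonality describes the core genome, whereas these systems can be gained or lost. Because SagCOH1II destroys incoming DNA, its absence makes BM110 both easy to transform and unrepresentative for nanR. Counting its transcripts precisely cannot make it typical, although most other genes appear unaffected in rich broth.

**3. What should she do before loading?**

She should screen the assemblies for an intact system and confirm that carrier DNA resists an enzyme blocked by its methylation. She should then run cDNA dilutions from one carrier and BM110, choosing inputs that leave enough negative droplets. Both controls belong in every run. Noncarriers should cluster with BM110, and any that do not need another explanation.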